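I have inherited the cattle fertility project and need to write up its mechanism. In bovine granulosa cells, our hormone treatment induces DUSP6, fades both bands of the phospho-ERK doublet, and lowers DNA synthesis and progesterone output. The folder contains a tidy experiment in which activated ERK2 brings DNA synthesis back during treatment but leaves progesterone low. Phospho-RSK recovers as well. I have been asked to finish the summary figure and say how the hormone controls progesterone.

Both bands fade, but only ERK2 was put back. ERK1 is presumably still off in the rescued cells, and progesterone could depend on it. RSK is a substrate of both, so its recovery cannot tell me whether every ERK job has resumed. These two kinases often substitute for each other, but I have no evidence about that in these cells.

My key experiment will be to silence ERK1 and ERK2 separately, check that each knockdown spares the other, and measure DNA synthesis and progesterone together. If progesterone follows ERK1 while DNA synthesis follows ERK2, the partial rescue makes sense. If neither knockdown matters, I will combine them.

Alongside that, I will try two unrelated ERK1/2 inhibitors without hormone, and silence the receptor and DUSP6 in turn with hormone. If the inhibitors lower progesterone and those knockdowns protect it, I will have good reason to attempt rescue with active ERK1.

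Unchanged progesterone under verified ERK blockade, or failed rescue with both kinases, would send me elsewhere. Today's figure gets a question mark and a caption saying that ERK2 was insufficient.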